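Dear student,

A brain imager would naturally assume that low spinal fluid proteins accompanying abnormal white matter scans reveal a biological link. Yet enlarged fluid cavities may create both, diluting the proteins and contaminating the images. Cavity volume needs measuring too.

A geneticist might similarly credit disease for the unusual network connections of disease genes. Often part of the difference belongs to their ordinary functions, as comparison with functionally matched genes reveals. Both investigators risk crediting their favourite property with another's effect.

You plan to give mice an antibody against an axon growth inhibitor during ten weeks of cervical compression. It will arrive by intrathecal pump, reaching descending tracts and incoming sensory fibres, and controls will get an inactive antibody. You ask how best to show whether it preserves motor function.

Notice that treatment could alter a second contributor to movement, and any score sensitive to it will misattribute the difference. Your equivalent of cavity size or gene function is pain. Should the antibody increase it, walkway analysis could declare your stronger mice the weaker ones.

Short strides and splayed paws may be guarding despite preserved capacity. Matching on pain afterwards would be awkward with few mice, so change the task. Let swim speed, measured with little weight on the paws, and rotarod decide the motor question against shams. Keep the five training days until the end, in case they act as physiotherapy. Meanwhile, pair gait with von Frey and tail flick tests at baseline and fortnightly, and report pain and gait separately.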